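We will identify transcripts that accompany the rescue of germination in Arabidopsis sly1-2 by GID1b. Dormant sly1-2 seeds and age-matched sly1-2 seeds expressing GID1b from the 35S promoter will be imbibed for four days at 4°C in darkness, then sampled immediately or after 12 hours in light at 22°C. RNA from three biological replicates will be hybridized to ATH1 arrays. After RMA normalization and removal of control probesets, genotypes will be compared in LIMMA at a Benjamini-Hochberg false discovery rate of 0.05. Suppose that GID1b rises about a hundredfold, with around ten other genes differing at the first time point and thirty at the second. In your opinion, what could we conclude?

The obvious reading is that GID1b rescues germination with little change in the transcriptome. A short list could also come from an insensitive experiment, and the hundredfold rise in GID1b only confirms overexpression. However, three replicates of age-matched seeds, with LIMMA stabilising the variance estimates, should ordinarily reveal a widespread response of twofold or more, even if subtle or tissue-restricted changes escape. The reading therefore holds: at these two times, rescue is accompanied by few substantial changes among the transcripts on the array. This fits GID1b restraining DELLA proteins by binding them, without proving that mechanism, and the ten and thirty genes are candidates for early mediators or markers of rescue.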